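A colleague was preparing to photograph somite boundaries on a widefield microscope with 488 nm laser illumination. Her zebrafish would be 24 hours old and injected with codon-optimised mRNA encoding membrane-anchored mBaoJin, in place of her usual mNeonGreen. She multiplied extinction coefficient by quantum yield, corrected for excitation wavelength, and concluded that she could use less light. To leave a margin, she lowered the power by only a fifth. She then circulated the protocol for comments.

The margin looks prudent, but the adjustment goes in the wrong direction. Her calculation describes mature, purified molecules, whereas the camera sees however much working protein the embryo contains. Under these conditions mBaoJin is dimmer than mNeonGreen. Its relatives offer no saving either, since StayGold-E138D is about half as bright as mNeonGreen and mStayGold is level with it. Trimming a purified-protein prediction can still understate the required power by a factor of two.

She should plan an increase and measure its size, particularly as the existing evidence comes from one confocal setup. Each green construct, with matching tag and codon optimisation, should be co-injected with equally tagged mScarlet3 mRNA at about 40 pg apiece. She should photograph about 20 embryos per construct, three fields each, without changing settings. Subtracting laser-off backgrounds and averaging green/red within embryos gives comparable ratios. Below saturation, her new power is the old power multiplied by the mNeonGreen ratio and divided by the mBaoJin ratio.

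She should then confirm image quality. Photostability is mBaoJin's strength, so there is no reason to underexpose still pictures.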